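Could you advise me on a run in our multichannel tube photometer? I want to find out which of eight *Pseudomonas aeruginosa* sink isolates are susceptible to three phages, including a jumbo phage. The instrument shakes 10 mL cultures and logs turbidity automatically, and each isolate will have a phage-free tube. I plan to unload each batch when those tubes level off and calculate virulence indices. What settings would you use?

The standard virulence index ends at the control's plateau, and so overlooks any lysis that follows. In microplates, some *P. aeruginosa* jumbo phages lyse only after that point and score very low. Allow for the same in tubes.

Leave each batch in for 24 hours. Infect growing cultures at OD600 0.1 with about 0.1 phage per cell, in triplicate, and log every 15 minutes. Divide each infected curve's area by its control's area, once at the plateau and once at 24 hours. A ratio below 0.8 is a serviceable definition of sensitivity, though it is not proven to give truer host ranges. For speed, record when the running ratio first drops below 0.8. Look over the traces for brief lysis hidden by regrowth.

Spot serial dilutions on 0.5% top agar too, using 0.3% for the jumbo phage, whose plaques may otherwise be invisible. Suppression without single plaques leaves a host unconfirmed.

If both endpoints agree, you can shorten runs for those pairs. If any pair is consistently positive only at 24 hours, keep the full day.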